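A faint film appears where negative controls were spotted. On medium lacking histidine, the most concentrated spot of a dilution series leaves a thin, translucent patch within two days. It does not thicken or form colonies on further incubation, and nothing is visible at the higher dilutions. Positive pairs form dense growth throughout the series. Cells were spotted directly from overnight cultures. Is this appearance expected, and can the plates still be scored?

Yes, this is expected, and the plates can be scored. The film is the deposited cells plus a few divisions supported by stored histidine and medium carried over from the overnight culture. Real reporter activation would keep thickening or produce colonies.

1. Score all plates on the same day, usually after three to five days at 30°C, and photograph them under the same lighting.
2. Count a translucent film confined to the first spot as negative. Call a pair positive when it gives opaque growth or colonies at dilutions where its matched empty-vector controls show nothing.
3. Record the last dilution that grows, and check on the plate containing histidine that similar numbers of cells were spotted.
4. If a test pair looks only slightly heavier than the film, restreak it beside its negative control on fresh medium lacking histidine. Carryover will not regrow, whereas a weak positive will.

For cleaner pictures next time, wash the cells once in sterile water, adjust them to an OD600 of about 0.2 to 0.5, and spot 5 µl of each tenfold dilution onto well-dried plates. There is no need to add 3-AT for this background. Keep it for a bait whose negative control actually forms colonies, starting at 1 to 5 mM.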